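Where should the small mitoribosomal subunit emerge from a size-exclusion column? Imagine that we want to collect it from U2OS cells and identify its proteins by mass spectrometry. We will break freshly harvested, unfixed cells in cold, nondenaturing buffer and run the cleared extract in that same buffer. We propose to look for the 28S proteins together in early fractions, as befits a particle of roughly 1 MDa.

The prediction follows from what reaches the column.

1. A column sorts particles by their size in solution. Larger particles enter fewer pores and emerge sooner.
2. Mass spectrometry reports the proteins in each fraction. Each protein's peak therefore marks the size of whatever particle carried it through.
3. That particle matches the cellular complex only if the preparation preserves it. SDS disrupts noncovalent contacts, leaving a complex dependent on crosslinks. This is where predictions can fail: U2OS cells fixed in 6% formaldehyde for 30 minutes and extracted in SDS yield only monomeric 28S proteins.
4. Here the cells are unfixed, and both extraction and separation are nondenaturing. The subunit keeps its own protein and RNA contacts, and it resolves well as a complex under such conditions.

It follows that its proteins should share an early peak, well ahead of their individual monomer positions. A crosslink survival test would add nothing, since no step relies on crosslinks. Use the native column calibration to set a generous window around the assembled size, and collect those fractions as proposed.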